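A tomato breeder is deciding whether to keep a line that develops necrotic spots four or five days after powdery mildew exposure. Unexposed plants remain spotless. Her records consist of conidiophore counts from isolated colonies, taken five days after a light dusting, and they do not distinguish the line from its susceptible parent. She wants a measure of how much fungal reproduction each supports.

Start with the fact that mildew feeds only on living cells. If resistance accompanies necrosis, the time available for it to show is roughly harvest day minus lesion onset day. When that interval is zero or negative, the lines can look identical.

Onset can itself depend on dose, with fewer spores provoking later, less extensive necrosis. A light dusting and an early harvest thus both shrink the interval. To widen it, inoculate both lines together at about 100 conidia/mm² and harvest around day seven, about three days after spots appear.

At that density colonies merge, so area must become the denominator:

Conidiophores/mm² = total count ÷ (number of fields × field area in mm²).

Count five random fields on one stained leaflet from each of at least ten plants per line. Keep dead and empty fields, since dropping them would discard the effect being sought. Run a set at 1 conidium/mm² to detect earlier resistance.

These settings have a narrow basis in Arabidopsis, so she should first check lesion onset in tomato at 1, 20 and 100 conidia/mm².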